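Flotation is meant to separate fat cells from their precursors: spin gently, keep the top, discard the pellet. Fat cells differentiated from mouse marrow stromal cultures, however, can sink with the precursors, probably because they have not yet stored enough lipid. The purification then disposes of the cells it was meant to collect.

Rinsing seedling roots is meant to remove stray bacteria before colonizers are counted. It also shears away the thick growth of clumping Bacillus strains, so some of the best colonizers get mediocre scores.

Each procedure sorts by physical behaviour, and the line it draws runs through the material of interest.

**Exercise**

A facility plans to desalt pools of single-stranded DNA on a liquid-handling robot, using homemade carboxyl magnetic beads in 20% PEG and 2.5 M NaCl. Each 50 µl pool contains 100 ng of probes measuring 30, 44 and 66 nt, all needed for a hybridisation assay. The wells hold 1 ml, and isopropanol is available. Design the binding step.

**Solution**

The robot will aspirate whatever has not attached, and the probes need not attach equally. A selective step leaves a pool rich in its most easily retained members. The aspirated liquid is the counterpart of the pellet and the rinse, and the 30-mer is most likely to be in it. Its target would then seem scarce in the assay. Gentle handling helps with roots, but cannot rescue a strand that never bound.

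Let the shortest probe set the isopropanol concentration. On SPRI beads at 7.5% PEG, half recovery requires about 39% for 58 nt, 48% for 37 nt and 53% for 30 nt. Near 40%, almost all of a 30-mer is lost.

Start at 54.5% by programming 234 µl of beads and 341 µl of isopropanol per well. Budget provisionally for 60% recovery of the 30-mer, supplying about 1.7 times the amount required. Homemade beads may behave differently, so run each probe alone on the robot at this setting and about three points either side, increasing the vessel size if needed. Measure input and eluate by fluorometry, adjust each probe's input, and inspect the final pool by electrophoresis.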